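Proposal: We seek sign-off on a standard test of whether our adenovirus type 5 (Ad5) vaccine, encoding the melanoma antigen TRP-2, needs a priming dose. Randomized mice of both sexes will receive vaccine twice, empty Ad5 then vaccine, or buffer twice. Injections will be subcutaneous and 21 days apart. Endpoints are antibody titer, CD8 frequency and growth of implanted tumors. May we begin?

Review: The arm meant to show life without a prime still gets most of one. A mock treatment with lasting effects can change the potency of the real treatment, and so misrepresent what that treatment achieves alone.

In this case, empty Ad5 induces vector immunity, which in mice usually curtails or prevents antibody and CD8 responses to a later Ad5-encoded antigen, and can weaken protection. You could declare the prime necessary when one dose would do. The buffer-only mice can't reveal this, as they are never vaccinated.

Before starting, add buffer followed by vaccine, matched for dose, route and timing, and name it the primary comparator. Retain the empty-vector arm, because other groups' findings are mixed and the effect needs checking in your model. Confirm exposure with anti-Ad5 antibodies, then compare these two arms using two-sided tests and confidence intervals, separately for titers, CD8 cells and tumor growth.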